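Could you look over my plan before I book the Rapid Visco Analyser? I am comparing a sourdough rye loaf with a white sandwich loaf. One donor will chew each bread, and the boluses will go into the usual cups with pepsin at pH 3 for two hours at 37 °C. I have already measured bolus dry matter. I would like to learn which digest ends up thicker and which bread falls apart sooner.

Chewed bread enters the cup as a cohesive lump, which the paddle can push around a smooth wall without mixing it. That would delay breakdown and compromise both of your comparisons, so my plan starts with the cup.

First, fix three 1 × 1 × 50 mm plastic baffles upright on the wall at equal spacing. Leave the paddle whole, since the lump needs that narrowed gap, about 1 mm, to break up. Test for rubbing and for adhesion in warm acid.

Next, pilot both breads at 12.5% solids in about 25 ml, stirring at 120 rpm and logging each second. These settings are not established optima. If bread rides on the paddle, adjust the baffles or speed, then lock both for randomised triplicates.

For thickness, compare final apparent viscosities, which are only comparative in a modified cup. For breakdown, note when spikes disappear from the unsmoothed trace. They probably come from fragments briefly trapped at a baffle, so an earlier finish suggests faster disintegration. Check the final breakdown by neutralising with bicarbonate and wet-sieving that day.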